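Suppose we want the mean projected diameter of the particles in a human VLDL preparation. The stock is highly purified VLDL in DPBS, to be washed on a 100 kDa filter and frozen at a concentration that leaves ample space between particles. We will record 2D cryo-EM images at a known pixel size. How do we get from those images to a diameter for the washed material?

To a first approximation, the contrast at each pixel sums contributions along the beam:

image = target particle + other material in the ice + noise.

An outline is measurable when the first term stands out from the rest. When whole human plasma is washed on such a filter, limited visual evidence shows a very granular field, with VLDL discernible but LDL indistinct.

Here the starting material is purified VLDL. There is no mass of plasma protein, HDL or LDL to contribute to the second term, and no LDL to be sought or lost. What remains is a large particle against uniform frozen buffer, so ordinary outlining applies.

If an outline encloses N pixels, each of side p, its area is A = Np². A circle of equal area satisfies A = πd²/4, which gives d = 2p√(N/π). For n particles, the mean is the sum of their diameters divided by n.

Wash and freeze the stock as planned, select thin vitreous ice, trace every complete particle in those fields, and report the mean and standard deviation of d.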